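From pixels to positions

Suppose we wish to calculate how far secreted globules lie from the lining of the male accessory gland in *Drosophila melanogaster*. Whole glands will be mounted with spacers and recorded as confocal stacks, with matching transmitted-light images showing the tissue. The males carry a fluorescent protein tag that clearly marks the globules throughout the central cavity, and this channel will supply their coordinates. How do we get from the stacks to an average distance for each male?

Ordinarily one treats each fluorescent object as a globule and measures its position. That reasoning fails when real globules go unseen. It happens with the neutral lipid dye LipidTox in *Drosophila willistoni*, whose accessory gland globules are hard to detect in intact glands but stain after puncturing. A dark, dye-treated whole gland is therefore insufficient evidence of absence.

Here the signal comes from a tag made by the fly, and it already shows the globules throughout the cavity. We need only their location. No conclusion rests on an added dye or a missing signal, so we can derive the ordinary measurement.

1. The microscope samples space on a grid. If the pixel width is p and the calibrated spacing between planes is s, a point with indices (i, j, k) lies at (pi, pj, sk). Convert first, because the grid is usually coarser in depth.
2. A tagged globule produces a cluster of bright grid points. Subtract background, apply a consistent threshold, and separate touching clusters.
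3. Each point represents an equal volume, so the globule's center, c, is the mean of its points' coordinates.
4. Trace the inner edge of the gland lining through the matching images. This gives a set of boundary points, b, in the same units.
5. Distance from the lining means distance to its nearest point. Thus d = min |c − b|, taking the minimum over the traced boundary.
6. For a male with n measured globules, the average is D = (d₁ + … + dₙ)/n. Globules from one animal are not independent replicates, so summarize uncertainty across males.

All of these quantities are available from the planned images, and an unbroken gland preserves the arrangement being measured. Mount the glands whole and calculate D from the tag.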